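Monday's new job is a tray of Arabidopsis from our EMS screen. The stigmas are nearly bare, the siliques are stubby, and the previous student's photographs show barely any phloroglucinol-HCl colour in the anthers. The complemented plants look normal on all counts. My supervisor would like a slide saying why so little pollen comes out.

I am tempted to write "probably cannot open," but nobody has looked. The stain mainly sees coniferaldehyde, so these could be lignified anthers opening normally around aborted pollen. Complementation would fix two independent defects just as neatly. I cannot say how common that is.

I need at least three plants each of mutant and wild type. Above all, I will section stages 11 to 13 for toluidine blue, checking the septum at 12, the stomium at 13 and pollen numbers throughout. I will also Alexander-stain intact anthers. Purple grains in shut or late anthers would mean failed dehiscence. Green husks in punctual ones would mean abortion, with staining reported separately.

Next I will test survivors by DAPI and germination, then compare cleared endothecium at matched confocal settings (405 nm excitation, 420–530 nm emission). Retained autofluorescence would suggest altered composition, and loss would support reduced deposition. Wild-type pollen on mutant pistils will test female fertility, and reciprocal heterozygote crosses will test transmission.

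Today's slide will say that lignin content or composition may be altered and the cause of poor release is undetermined.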